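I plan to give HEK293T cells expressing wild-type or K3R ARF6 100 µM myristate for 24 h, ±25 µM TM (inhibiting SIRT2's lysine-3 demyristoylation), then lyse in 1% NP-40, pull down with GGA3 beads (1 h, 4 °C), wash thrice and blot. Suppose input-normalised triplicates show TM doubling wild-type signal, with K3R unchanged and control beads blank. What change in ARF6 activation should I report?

GGA3 selectively captures GTP-bound ARF6, so pull-down signal divided by input tracks the active fraction, provided that capture is comparable between conditions and the blot is in its linear range.

One possible complication is that the lysine-3 myristoyl group changes capture itself. To account for the result, it would have to double overall recovery without changing GTP loading, and the effect per modified molecule would need to be larger still if only part of the pool carries it. However, GGA3 recognises the switch and interswitch surface, whereas lysine 3 lies on the membrane-anchoring N-terminal segment, which is displaced from the core in the GTP state. ARF6 already carries a myristate on glycine 2, and 1% NP-40 should shield both chains in micelles. The blank control beads also argue against general hydrophobic sticking. A twofold capture artefact is therefore unlikely.

Another possibility is that nucleotide state drifts during the hour of binding. ARF6 hydrolyses GTP very slowly on its own, and cold, dilution and detergent limit the activity of its regulators. Any loss shared by treated and untreated lysates cancels in the ratio. It would have to differ about twofold with TM, and only for wild-type protein, which nothing here suggests. The unchanged K3R signal likewise argues against a general effect of TM on the assay, and myristate supplementation is common to all groups.

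The result should be reported as an approximately twofold increase in the GTP-bound fraction of wild-type ARF6 with TM, measured by GGA3 pull-down in myristate-supplemented HEK293T cells, with no detectable change for K3R. This is a relative increase and does not give the absolute percentage of active ARF6. Its dependence on lysine 3 is consistent with TM acting by preserving myristoylation at that residue.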